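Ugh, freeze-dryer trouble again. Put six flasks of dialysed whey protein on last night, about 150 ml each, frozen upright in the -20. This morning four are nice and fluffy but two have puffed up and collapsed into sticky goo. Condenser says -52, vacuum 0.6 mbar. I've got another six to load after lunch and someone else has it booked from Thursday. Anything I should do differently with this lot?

Freeze this lot thinner and colder. Those two almost certainly melted back, as thick plugs dry slowly and 0.6 mbar leaves little margin.

- Shell-freeze by rotating the flasks in dry ice and ethanol, aiming for a 1 cm layer. Otherwise, freeze smaller portions slanted at -80, even if that delays loading.
- Defrost the condenser, check the pump oil and inspect the seals on those two ports. Look for about 0.1 mbar empty.
- Add flasks singly, letting the vacuum recover between them. If it won't stay below about 0.2 mbar, run three at a time.
- If they're still liquid, check conductivity and redialyse any high ones, since incomplete dialysis encourages collapse.

Check for melting before you leave. The goo can usually be redissolved and redried, but retest it if native protein matters.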